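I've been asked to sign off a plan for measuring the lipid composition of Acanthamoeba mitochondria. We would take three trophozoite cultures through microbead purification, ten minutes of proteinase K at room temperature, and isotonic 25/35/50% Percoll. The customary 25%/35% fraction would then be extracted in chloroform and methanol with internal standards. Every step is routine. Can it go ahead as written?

I notice that we trim the outside of a particle and then rely on its density staying put. My instinct says that so little mass is lost that nothing will move. But a small link can hold a large float, and once the link is cut, the particle sinks while the float stays high.

What would the floats be here? Probably bits of membrane from other organelles, which are about the worst contaminant for a lipid analysis. The customary fraction could hold a few mitochondria among foreign membranes. It would still give handsome spectra, and I would report them as mitochondrial.

Might losing the beads pull the band the other way? No, untreated mitochondria reach 25%/35% regardless of beads. After brief proteinase K treatment, however, Acanthamoeba mitochondria collect intact at 35%/50%. The explanation is tentative, but either way the plan takes the wrong layer.

I'll amend it to withdraw about 2 mL at 35%/50%, by needle through the tube wall so that we don't pass through the lighter material. We'll add 12 mL of isotonic buffer and pellet at 15,000 g for 10 minutes. I also want an untreated gradient alongside, and the upper interface kept separately. Extraction can wait until we have compared organelle markers at both interfaces and checked the membranes by electron microscopy.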